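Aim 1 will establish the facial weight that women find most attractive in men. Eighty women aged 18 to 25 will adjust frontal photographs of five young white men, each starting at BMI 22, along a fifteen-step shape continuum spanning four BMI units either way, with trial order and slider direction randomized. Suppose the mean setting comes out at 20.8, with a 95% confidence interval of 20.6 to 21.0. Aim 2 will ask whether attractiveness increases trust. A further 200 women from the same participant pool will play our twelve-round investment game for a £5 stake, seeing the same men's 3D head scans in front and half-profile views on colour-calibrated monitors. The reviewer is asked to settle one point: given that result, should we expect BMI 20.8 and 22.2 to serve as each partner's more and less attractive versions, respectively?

We need 20.8 to beat 22.2 on the stimuli used in the game, so let us see how much margin we have. If preference falls off roughly symmetrically around its peak, the two versions tie when the peak is at 21.5. A shift of just 0.7 BMI units would erase the contrast, and a larger one would reverse it.

Could the adjustment task have misled us? The range runs from 18 to 26, so the mean is well clear of either end, and randomizing slider direction handles side bias. Starting at 22 might anchor the settings, but then the true preference would be lower, which still favours 20.8. The new women come from the same pool and see the same men, so we have little reason to expect different tastes. Colour calibration affects both versions alike.

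That leaves the photograph, which also determines what evidence of weight a woman gets. From the front, she relies largely on facial width and outline, as rendered by one camera distance and lighting arrangement. A scan has its own perspective and shading, and the half-profile reveals cheek volume, jaw projection and the contour under the chin. A face that looks lean in the photograph could look gaunt in the scan. We don't know that the peak will move, or which way, but 0.7 units is little more than one slider step. Our narrow confidence interval cannot reassure us, because it describes only the average for frontal photographs. It also hides differences among the five men, and we need the ordering to hold for each.

So we should not count on these two values. I am confident that Aim 1 leaves them unvalidated, though they might turn out to work. Before Aim 2, we should have separate women from the pool rate each man's scans across the weight range, in both game views, and choose for each man a pair that clearly differs in attractiveness.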